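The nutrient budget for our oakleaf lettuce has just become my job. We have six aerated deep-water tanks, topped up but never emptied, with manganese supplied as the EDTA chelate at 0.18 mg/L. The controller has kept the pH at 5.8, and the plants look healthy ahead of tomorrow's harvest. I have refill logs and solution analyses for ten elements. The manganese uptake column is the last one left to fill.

I need tomorrow's plants for this column. Even if the other nine elements balance, the lettuce could hold all of the depleted manganese or under half. Chelation and good pH control do not settle which.

I will get dry weights and manganese concentrations separately for roots, mature leaves with stems, and young leaves, then multiply each pair and add the products. Any gap from depletion gets recorded as unaccounted for, with no presumption of root storage. If tissue testing falls through, I will enter depletion as an upper bound, with no correction factor.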